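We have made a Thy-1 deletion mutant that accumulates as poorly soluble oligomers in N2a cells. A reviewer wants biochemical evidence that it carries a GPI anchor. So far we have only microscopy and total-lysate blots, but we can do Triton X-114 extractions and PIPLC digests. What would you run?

Ordinarily you would partition native lysate, but oligomers may conceal their lipid, leaving anchored Thy-1 in the water phase. Give the lysate 45 minutes in 3 M guanidine hydrochloride first. Then dilute about sixfold with Triton X-114 buffer. Do not add PIPLC yet, as the remaining guanidine can produce a false negative. Warm, spin, discard the upper phase, and make 50 µL of detergent phase up to 600 µL. Now digest and repartition, scoring depletion from detergent against a mock digest. The enzyme's exact guanidine tolerance is unknown, so include a known anchored control.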